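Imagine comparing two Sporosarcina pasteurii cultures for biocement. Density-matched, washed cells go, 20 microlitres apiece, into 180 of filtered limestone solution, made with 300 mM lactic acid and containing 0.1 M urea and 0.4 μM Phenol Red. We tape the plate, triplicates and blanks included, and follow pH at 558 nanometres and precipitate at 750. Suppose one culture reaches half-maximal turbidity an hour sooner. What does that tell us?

If the cultures were ranked wrongly despite clean blanks and tight triplicates, the fault would probably lie in something that develops only in reacting wells. One candidate is Phenol Red changing colour and contributing at 750 nm. However, its basic form peaks near 558 nm and absorbs essentially nothing at 750. At 0.4 μM, over a path of roughly half a centimetre, even its peak absorbance is only about 0.01. It cannot appreciably shift a turbidity curve reaching tenths of a unit or more.

That small signal does weaken the pH measurement. Mineral scatters differently at the two wavelengths, and a correction error of a few percent could match the entire dye response. Cell-free blanks would miss this. At the stated concentration, pH values after clouding would be unreliable, so the concentration should be checked and raised to tens of micromolar if pH is needed. The timing at 750 nm is unaffected.

The other candidate is that turbidity depends on crystal size and settling as well as mass. The acid dissolves up to roughly 150 mM calcium, against about 90 mM urea in the well, so both cultures have the same ceiling on yield, but they could make differently scattering crystals. To account for an hour, this would have to change the curve shape substantially. With the same species, washed cells and a shared solution, that is less likely than a real kinetic difference, and markedly different shapes or plateaus would flag it.

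The likeliest reading is that the earlier culture precipitates calcium carbonate sooner at equal cell density, probably because greater urease activity brings it to supersaturation faster, although easier nucleation may contribute. It is the faster candidate under these conditions. The hour's lead does not establish greater final yield or stronger cement, which require mineral mass and sand-column measurements.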